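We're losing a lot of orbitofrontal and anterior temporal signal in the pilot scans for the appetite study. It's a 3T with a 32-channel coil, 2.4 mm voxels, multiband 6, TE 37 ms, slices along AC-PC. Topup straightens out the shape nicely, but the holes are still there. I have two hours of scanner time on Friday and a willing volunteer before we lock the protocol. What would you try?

I'd shorten the TE and tilt the slices first. The holes are mainly dephasing from susceptibility gradients, and topup cannot restore signal that was never recorded.

Bring TE down to about 28 ms, or 25 if possible, using higher bandwidth or 7/8 partial Fourier. If you need GRAPPA 2, drop multiband to 3 or 4 to limit noise. Then tilt about 30 degrees from AC-PC, front edge up. That often helps orbitofrontal cortex, but the temporal lobes may prefer another angle. Try both AP and PA phase encoding, which lose signal in different places, and 2 mm slices to reduce through-plane dephasing.

On Friday, spend the first hour on two-minute runs: your current protocol, shorter TE, two or three tilts, reversed phase encoding and thinner slices. Shim carefully after each change of angle, and collect topup pairs for each geometry. Use the second hour for longer runs of the best two combinations. If you have a multi-echo sequence, include it, at about 3 mm with echoes near 13, 30 and 47 ms. That would be my fallback if the holes persist.

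Compare temporal SNR in orbitofrontal cortex, temporal poles, amygdala and hypothalamus, allowing for TR differences. Shorter TE brightens images while reducing BOLD contrast elsewhere, so add a breath-hold or brief food task for the finalists. Some loss right beside the sinuses will remain.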